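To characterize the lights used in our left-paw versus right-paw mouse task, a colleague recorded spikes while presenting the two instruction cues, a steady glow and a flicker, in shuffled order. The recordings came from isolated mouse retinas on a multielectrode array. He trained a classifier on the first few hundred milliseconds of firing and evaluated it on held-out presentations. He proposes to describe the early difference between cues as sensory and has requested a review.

His reading is appropriate. Early cue selectivity becomes ambiguous when it is recorded in a behaving mouse, because the animal may slightly move the instructed paw while still satisfying the hold criterion. Neurons carrying the command or its feedback then seem to distinguish the cues. Those experiments call for predicting the instruction from residual paw motion in each mouse and seeing whether the selectivity survives in mice whose motion says nothing.

These spikes came from isolated retinas. The tissue has no connection to a brain or a limb, so the lights' meaning in the task cannot produce motor commands or movement feedback here. No motion analysis is needed.

He should finish as planned, comparing held-out accuracy with a shuffled-label distribution and keeping any cell selection within the training data. He should report each retina's result, remembering that cells from one preparation are not independent biological replicates. Accuracy reliably above chance supports the statement that retinal output distinguishes the two lights within the chosen window.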